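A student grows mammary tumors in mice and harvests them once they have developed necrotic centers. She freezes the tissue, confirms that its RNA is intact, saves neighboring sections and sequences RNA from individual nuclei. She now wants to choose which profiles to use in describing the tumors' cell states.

**Should she apply the standard 5% mitochondrial limit?**

No. Death inside a tumor can produce mitochondria-rich profiles, so she might discard most of a sample, including many malignant cells.

**What should she do instead?**

She should allow up to about 50%, cluster, and check the mitochondria-rich nuclei for lineage and copy number. That provisional figure comes from human tumors, so she should compare results including and excluding them.

**What separates biology from preparation damage?**

Recognizable lineages plus cleaved caspase-3 in her sections support keeping them. Low-complexity clusters lacking any lineage should go.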